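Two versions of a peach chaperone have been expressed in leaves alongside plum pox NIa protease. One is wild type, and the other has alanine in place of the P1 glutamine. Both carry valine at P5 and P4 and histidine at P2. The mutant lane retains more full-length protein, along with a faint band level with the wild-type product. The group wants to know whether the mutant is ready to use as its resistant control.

Start with what each band records. Full-length signal reflects synthesis minus cleavage and turnover, so merely slowing cleavage can strengthen it. A fragment that depends on active protease records cutting. Resistance must therefore be judged from fragments.

Next, migration locates a cut only roughly, so a matching band could come from a neighboring bond. To find candidates, renumber the mutant for cuts one or two residues to either side. Keep those meeting the enzyme's strong preferences, which are valine at P4 and alanine, glycine, serine or threonine at P1′. Glutamine at P1 is occasionally dispensable.

One step upstream, old P5 supplies the valine and the engineered alanine supplies P1′. The mutation has probably created a site after histidine. It follows that this histidine should go too, so make P2 and P1 both alanine and recheck the registers.

Compare all three versions, tagged at both termini, using active and catalytically dead protease. The double change has support from just one protein with turnip mosaic protease, so protection against plum pox protease must be established here.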